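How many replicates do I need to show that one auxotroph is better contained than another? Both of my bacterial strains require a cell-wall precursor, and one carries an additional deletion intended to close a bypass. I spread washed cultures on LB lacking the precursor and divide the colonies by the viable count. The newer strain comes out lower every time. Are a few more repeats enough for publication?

Spend that effort on a second medium first. Cells that bypass a wall defect may build only a flimsy wall, and they probably burst on LB. Further repeats would measure the same undercount more precisely.

Make an osmoprotective agar by mixing equal volumes of two separately autoclaved solutions: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Divide each washed culture of both strains between this and LB, with selective and supplemented plates for each. Wait for colony numbers to level off, then restreak candidates on the selective agar that produced them.

Publish confirmed escapees per viable cell and the ratio between strains, with confidence intervals, for both media. Rest your containment claim on the higher frequency. It could be about an order of magnitude above the LB value, and your new strain's advantage could disappear.

That size is known only for a few D-alanine-requiring E. coli strains, and nutrients may contribute, so measure your own. If you publish LB alone, state that the improvement may not hold under osmoprotection.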